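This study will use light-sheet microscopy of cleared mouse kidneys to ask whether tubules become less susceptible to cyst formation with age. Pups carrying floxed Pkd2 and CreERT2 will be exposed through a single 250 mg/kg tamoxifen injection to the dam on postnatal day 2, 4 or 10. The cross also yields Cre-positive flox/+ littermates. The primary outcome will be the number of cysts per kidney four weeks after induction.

The conventional analysis would regress cyst count on induction day, which assumes that a common dose produces a common amount of deletion. For kidney Pkd1 with one Cre line, this regimen gives measured deletion of roughly 20–30% on days 1–2, below 10% on days 3–5 and about 1% on days 8–10, conceivably reflecting changes in Cre activity or locus accessibility. A similar fall for Pkd2 would reduce cyst counts without any change in susceptibility. The primary comparison will therefore be conditional on measured deletion.

**Pilot.** Separate litters will be induced on each of the three days. About three flox/+ pups per group, from different litters, will be collected at a common age alongside uninduced controls. We will assay Pkd2 in kidney DNA and will not substitute reporter fluorescence.

**Initial estimate.** Duplex droplet digital PCR will use 100 ng DNA per 25 µL, with amplicons within and beyond the floxed interval. Percent deletion will be 200 × (1 − R/R0), with R the inside/outside ratio and R0 the same ratio in wild-type DNA.

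**Confirmation.** Excised circles can remain for months and supply inside copies. Ratio estimates and their upper bounds, the Pkd1 values included, can thus be too low, and not necessarily by the same amount in each group. Every induction age will also be measured with a calibrated recombined-junction assay, which will take precedence.

**Sensitivity.** Day 10 samples will go to junction counting first, designed for 1% deletion or less, since 1% alters the ratio by only 0.005. Wells will be merged to reach at least 100 positives, giving about 10% counting error. Undeleted controls will define the detection limit.

**Decision.** If deletion is adequate and comparable, cyst counts will be compared by induction day, with litter as a random effect. If it declines, we will advance the later inductions or revise dosing, and repeat the pilot before enrolling the imaging cohort.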